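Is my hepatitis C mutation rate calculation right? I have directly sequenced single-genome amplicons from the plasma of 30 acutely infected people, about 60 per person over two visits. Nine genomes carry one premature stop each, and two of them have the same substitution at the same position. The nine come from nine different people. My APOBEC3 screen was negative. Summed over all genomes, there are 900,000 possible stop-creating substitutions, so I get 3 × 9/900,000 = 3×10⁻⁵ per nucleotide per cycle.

Yes, all nine belong in the numerator.

Counting stop-bearing genomes causes trouble when the same stop appears several times within one host, particularly at successive visits. Defective genomes sometimes persist, so those copies usually descend from one mutation and should contribute one event.

Each of your stops comes from a different person, including the matching pair. They arose in separate viral populations, which makes the genome count and the event count the same. One stop recurring in many people would suggest a hotspot or artifact, but a single pair with a negative editing screen gives you no reason to drop either.

Your formula is also right. The factor of three converts the rate of one particular substitution into a rate per nucleotide, assuming that the three alternatives are equally likely.

The exact 95% Poisson limits for nine events are about 4.1 and 17.1, so report 3×10⁻⁵ with an interval of 1.4×10⁻⁵ to 5.7×10⁻⁵. Include the standard caveat that such estimates probably lean high, since an isolated stop can be inherited or introduced during laboratory reverse transcription.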